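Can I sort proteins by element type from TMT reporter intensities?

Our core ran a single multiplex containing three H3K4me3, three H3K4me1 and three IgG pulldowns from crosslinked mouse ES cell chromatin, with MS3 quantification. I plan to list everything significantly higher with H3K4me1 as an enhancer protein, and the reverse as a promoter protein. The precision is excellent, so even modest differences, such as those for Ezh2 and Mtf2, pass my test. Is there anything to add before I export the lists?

Add a column identifying every PRC1 and PRC2 subunit, and treat those calls as unreliable regardless of the p-value.

Reporter intensities, like any abundance score, reflect the marks on all the chromatin carrying a protein. Ezh2 and Mtf2 occupy wide regions around bivalent promoters, where both marks can be comparably weak. That yields nearly equal recovery with a slight H3K4me1 excess, and precise measurement can make the excess significant without making it evidence of enhancer preference. Every replicate channel samples those same regions. PRC1 may tilt the other way and still needs flagging.

Average your channels by pulldown, keep proteins at least fivefold above IgG, and export H3K4me3/H3K4me1 beside each provisional assignment. Put other near ties in an ambiguous group.

There is little evidence on how wide that group should be across protocols, so calibrate it yourself. For proteins with ChIP-seq, correlate binned coverage against both marks and browse complete domains with several flanking kilobases. Base the cutoff on the misassigned proteins' margins, then state each list's accuracy with Polycomb included and removed.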